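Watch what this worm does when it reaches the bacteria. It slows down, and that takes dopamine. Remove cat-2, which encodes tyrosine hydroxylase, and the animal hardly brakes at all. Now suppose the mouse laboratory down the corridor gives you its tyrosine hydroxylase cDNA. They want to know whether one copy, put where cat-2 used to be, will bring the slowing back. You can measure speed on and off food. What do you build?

Most of you would put the cDNA between cat-2's own promoter and 3′ UTR. That can fool you. Such a gene may be intact and transcribed, yet look dead, although one copy in another construct would work. Start with what rescues when PTEN replaces daf-18: native promoter, then GFP::T2A, then your coding sequence, then the unc-54 3′ UTR, and keep the selection cassette behind it. Copy everything, because we don't know which feature matters. That precedent is a single gene, so check your animals against wild type and null on the same day.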